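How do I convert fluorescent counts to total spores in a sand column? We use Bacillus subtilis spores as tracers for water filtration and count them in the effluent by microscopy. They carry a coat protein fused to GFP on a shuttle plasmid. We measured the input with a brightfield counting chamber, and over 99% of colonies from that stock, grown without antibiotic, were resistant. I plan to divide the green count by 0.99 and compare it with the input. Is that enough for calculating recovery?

No, because 0.99 describes marker carriage, and you need the fraction that fluoresces. Plasmid fusions can leave many spores dark despite almost perfect retention. To glow, a spore needs its mother cell to express the protein, which must then mature, assemble and stay attached. Dark spores in your effluent would be mistaken for spores trapped in the sand. Uneven copy number might contribute, but the cause is unproven, so a plasmid loss model will not help.

1. Measure labeling in your present stock. Pick a few hundred spores in brightfield, then score their fluorescence against untagged spores, using your effluent imaging settings.

2. Calculate p = fluorescent spores / n, where n is the number picked. The standard error is sqrt(p(1 − p)/n). For existing runs, recovery is the total green output divided by p times the total input, provided the label survives passage.

3. Check resistance in that same batch by plating without drug and patching onto selective agar. Any dark fraction beyond the sensitive fraction is not explained by marker loss.

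4. For future runs, make the most useful change: integrate a single copy of the fusion at amyE, with the coat gene's own promoter and ribosome binding site. Integration tends to trade brightness for consistency, with something like nine tenths or more labeled. Confirm that you can still detect the weaker signal in effluent.

5. Repeat the count on independent preparations of the new strain, and use each batch's own p.

6. If many spores remain dark, image sporulating cells as well as released spores to separate absent expression, failed assembly and later loss. Include unfused GFP to check for nonspecific sticking.

The evidence here is narrow, coming from exosporium proteins in one species, and it gives no figure for the plasmid's dark fraction. Your own counts must provide that number.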